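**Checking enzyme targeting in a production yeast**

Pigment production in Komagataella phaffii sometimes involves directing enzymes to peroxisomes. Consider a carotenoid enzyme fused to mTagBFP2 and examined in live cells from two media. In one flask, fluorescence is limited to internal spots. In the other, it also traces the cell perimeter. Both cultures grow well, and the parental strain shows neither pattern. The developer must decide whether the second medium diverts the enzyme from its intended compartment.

The reporter must be tested before the medium is blamed. In Saccharomyces cerevisiae, many internal proteins acquire an inconsistent, artificial plasma membrane signal when fused to mTagBFP2. Two flasks can thus appear to differ in targeting because of the label. This behavior has been described only qualitatively, and its relevance to other species must be checked directly.

Good growth does not demonstrate correct targeting, and the parental strain controls only for autofluorescence. Adding a membrane marker would merely confirm the signal's location.

To perform the check, construct a GFP counterpart with identical promoter, linker, fusion terminus and copy number. Examine both strains in both media, side by side, on at least three days. For each culture and day, divide the number of cells with perimeter signal by the number examined.

Attribute diversion to the medium only when the difference recurs with GFP. Perimeter signal restricted to mTagBFP2 is recorded as a probable artifact and does not justify changing the process. Verify the spots independently against markers for peroxisomes and other punctate organelles. In later designs, reserve mTagBFP2 for internal reference markers whose surface signal can be ignored.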